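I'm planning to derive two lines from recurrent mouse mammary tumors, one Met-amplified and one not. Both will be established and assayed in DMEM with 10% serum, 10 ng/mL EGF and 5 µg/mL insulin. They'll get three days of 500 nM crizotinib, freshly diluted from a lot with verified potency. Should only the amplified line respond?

Degraded drug is the usual fear, but your fresh, verified stock covers that.

I'd look at what the cells lose on leaving the animal. A pathway's importance is easily underestimated when nothing makes it work. Fungal variants with improved enzyme secretion can look ordinary when young, probably because their machinery isn't yet heavily loaded. Your Met receptors may be similarly underused without stromal hepatocyte growth factor (HGF). Both lines could then look unresponsive, one merely because it is hardly dividing.

Extra Met copies don't always remove the need for HGF, even in medium as rich as yours. Labs disagree on this, so check directly. Supply 250 ng/mL from the day you plate, keeping a small unsupplemented culture. Give each line vehicle, HGF, crizotinib or both, and compare doublings at equal HGF. A dependent line should gain growth with HGF and lose it with drug, while a Met-independent line should grow alike in all four.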